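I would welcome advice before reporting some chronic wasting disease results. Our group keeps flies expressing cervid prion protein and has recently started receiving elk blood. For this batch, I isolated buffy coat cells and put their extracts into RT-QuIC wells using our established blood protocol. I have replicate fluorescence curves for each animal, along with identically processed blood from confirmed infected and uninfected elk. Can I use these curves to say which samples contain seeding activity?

Yes, score them by your normal procedure. There is a known difficulty with blood, but it arises when blood is fed to transgenic larvae and the resulting fly heads are assayed. Those flies can climb poorly and die early without detectable seeds, so that experiment has to be judged by its prion protein-dependent phenotype. Your wells received material from the elk themselves. No fly stands between donor and reaction, and direct amplification from blood can work.

Start by checking that the infected elk control reacted and that the uninfected control stayed within your acceptance limits. Apply the fluorescence threshold, time limit and required number of positive replicates already specified in your protocol. Retest animals with borderline replicate counts, and rerun any plate whose controls failed.

Report qualifying samples as having seeding activity and send them through your usual confirmation. Describe the others as "not detected", since blood carries little seed and can inhibit the reaction. You do not need to set up climbing or survival cohorts to answer this question.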